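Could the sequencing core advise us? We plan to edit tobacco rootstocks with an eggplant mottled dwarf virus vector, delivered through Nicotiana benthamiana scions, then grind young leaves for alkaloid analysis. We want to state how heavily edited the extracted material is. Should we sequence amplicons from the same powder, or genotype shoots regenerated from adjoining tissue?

A bulk measurement can misrepresent what is later grown from a sample, if its cells differ in their ability to grow. In this system, inoculating a healed scion above a tobacco rootstock gives about three times the editing of the opposite arrangement, yet the fraction of edited regenerants is only around half the leaf frequency. Infected cells apparently regenerate poorly.

That may well be true of your leaves, but it can only distort a claim about recovered plants. Your claim concerns the powder, and every cell contributes to that whether or not it could have formed a shoot. Sequence each homeolog from an aliquot, divide indel reads by total reads, and report the figure without any discount.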